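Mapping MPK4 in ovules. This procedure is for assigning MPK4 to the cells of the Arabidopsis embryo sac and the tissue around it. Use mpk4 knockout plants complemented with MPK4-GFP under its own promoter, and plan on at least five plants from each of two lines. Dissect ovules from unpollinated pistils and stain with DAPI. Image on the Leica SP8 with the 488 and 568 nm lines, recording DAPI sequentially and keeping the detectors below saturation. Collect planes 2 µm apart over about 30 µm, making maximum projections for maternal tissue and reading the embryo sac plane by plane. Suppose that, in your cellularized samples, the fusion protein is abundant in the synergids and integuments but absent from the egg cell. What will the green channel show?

The 488 nm line excites GFP, so green intensity should follow the amount of fusion protein. Ovules also have some fluorescence of their own, which raises the question of whether it could pass for MPK4-GFP. Chlorophyll emits in the far red, outside the GFP window, and the strongly fluorescent seed coat compounds accumulate mainly after fertilization. Unpollinated ovules should therefore contribute only a faint green haze and some wall signal, too little to rival an abundant fusion protein filling cells. Sequential recording keeps DAPI out of the green channel. The egg and synergids are each several 2 µm steps deep, so reading single planes separates them from one another and from the overlying integuments.

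The green channel will show bright integuments in the maximum projections and, in individual planes, two bright synergids at the micropylar end of the embryo sac. Beside them, the egg cell, located by its position and DAPI-stained nucleus, will appear as a dark area at about background level, with the same pattern in both lines.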